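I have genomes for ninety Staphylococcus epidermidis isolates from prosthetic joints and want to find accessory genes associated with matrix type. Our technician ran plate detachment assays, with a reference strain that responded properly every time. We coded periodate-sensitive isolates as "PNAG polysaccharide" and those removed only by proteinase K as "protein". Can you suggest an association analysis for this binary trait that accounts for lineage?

Fix the trait before fitting anything. Your "protein" group may contain PNAG-dependent isolates, because periodate can spare their biofilms while removing the reference. Protease sensitivity does not settle it, as one matrix can require both materials. Lineage correction cannot repair those labels.

Start by regrowing the isolates and digesting washed biofilms with dispersin B, which hydrolyzes PNAG, for half an hour at 30°C and 20 µg/ml. Include proteinase K, periodate, matched buffers, and references that do and do not depend on PNAG. Score blank-corrected crystal violet readings as 100 × (1 − treated/control), setting cutoffs from the references and replicate spread. Add an anti-PNAG dot blot, because ica in a genome does not prove production.

Next, tabulate the blot-positive isolates that dispersin B detaches and periodate misses. Experience varies between labs, with some finding no resistance, so you need your own count.

Finally, code two traits, PNAG dependence from dispersin B and protein dependence from proteinase K, allowing isolates to have both. Leave nonresponders unresolved, and fit each trait with a kinship-adjusted model and multiple-testing correction.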